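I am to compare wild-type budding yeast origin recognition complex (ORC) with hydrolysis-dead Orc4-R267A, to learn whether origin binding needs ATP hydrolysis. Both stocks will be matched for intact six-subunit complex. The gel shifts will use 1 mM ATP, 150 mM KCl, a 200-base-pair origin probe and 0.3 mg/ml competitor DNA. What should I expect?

Unequal amounts of protein are the usual worry, but matching the stocks covers that. What bothers me is that the argument rests on one alteration doing only one thing. Functions that share machinery can go down together, inflating the importance of the intended target. Knocking down Sec22b to block one transport route in immune cells can also deplete a separate set of antigen-processing vesicles, possibly through misrouting.

My second casualty would be binding itself, and I would misread a weak band as a need for hydrolysis.

That defect is known here. R267A footprints normally in mild buffer, but in mine it lacks wild type's roughly sevenfold stimulation by ATP. I expect about 0.15 of the wild-type signal. To answer the real question, I'll run wild type with ATPγS, which suppresses hydrolysis and should bind about as well as with ATP.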